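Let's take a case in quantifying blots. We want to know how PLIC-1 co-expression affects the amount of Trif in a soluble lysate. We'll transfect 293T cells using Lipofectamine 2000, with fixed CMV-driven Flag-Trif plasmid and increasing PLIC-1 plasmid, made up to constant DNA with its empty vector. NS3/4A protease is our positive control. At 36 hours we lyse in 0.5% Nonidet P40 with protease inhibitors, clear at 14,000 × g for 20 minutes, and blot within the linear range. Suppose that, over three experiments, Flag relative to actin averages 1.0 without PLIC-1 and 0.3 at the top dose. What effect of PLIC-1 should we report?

Let's follow Trif from synthesis to the gel. Every well receives the same Trif plasmid and total DNA, with empty vector balancing the promoter load. Making PLIC-1 could still compete for expression capacity, but it would have to cut output more than threefold to explain our result. That is unlikely at ordinary doses, although a co-expressed unrelated protein would test specificity.

As Trif accumulates over 36 hours, it signals and can trigger apoptosis, so we may lose some strongly expressing cells. That pressure is also present without PLIC-1, however, and our ratio compares against that baseline. PLIC-1 would have to cause substantial extra, selective cell loss to produce the whole drop, and nothing given suggests that.

At lysis, Trif meets a mild detergent. It self-associates, and PLIC-1 can gather proteins into aggregates, so some Trif could end up in the pellet. This could account for much of the change, and it would matter if we claimed degradation. Our question is how much is in the soluble lysate, though, and either degradation or movement into the pellet really lowers that amount. The NS3/4A control shows that we can detect loss of full-length Trif, without telling us how PLIC-1 acts.

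We should report that PLIC-1 co-expression reduced soluble Flag-Trif, normalised to actin, by about 70% at the top dose, to 0.3 of control or roughly 3.3-fold lower. If we later want to know whether total Trif falls, we can blot the pellet and a whole-cell SDS lysate.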